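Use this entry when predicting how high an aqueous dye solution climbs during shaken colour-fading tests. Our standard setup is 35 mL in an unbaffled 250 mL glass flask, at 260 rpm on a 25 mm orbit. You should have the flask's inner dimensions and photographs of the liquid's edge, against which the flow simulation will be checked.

1. Record maximum inner radius R, corner radius r and cone angle α from vertical, because these fix the junction.
2. Draw the corner through 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α). Stopping at 90° leaves a kink that can lower crest and tail by up to roughly 15 mm, despite a submillimetre offset.
3. Overlay your photographs, since the error's size across conditions is uncertain. If a low tail has a shoulder at junction height, recheck the drawing, because adjusting wetting or surface tension achieves little.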